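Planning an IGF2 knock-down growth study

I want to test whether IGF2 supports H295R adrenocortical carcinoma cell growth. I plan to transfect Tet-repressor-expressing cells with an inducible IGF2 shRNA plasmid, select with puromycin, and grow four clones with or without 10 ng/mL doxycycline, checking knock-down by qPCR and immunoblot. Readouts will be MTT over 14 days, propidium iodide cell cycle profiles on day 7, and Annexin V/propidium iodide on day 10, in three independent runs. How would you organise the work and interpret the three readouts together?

I'll trace IGF2 from message to receptor. Doxycycline induces the hairpin and the message falls, but protein already secreted lingers in the medium, so any growth effect should lag by days. Medium changes clear that pool and replenish doxycycline. Serum IGFs and the insulin in usual H295R supplements could partly substitute for it. These cells make abundant IGF2, so I still expect a detectable effect, but I'd check for such rescue before believing a negative result.

Could doxycycline itself lower MTT by impairing mitochondria? That generally takes around a microgram per millilitre, roughly a hundred times this dose, so I think it unlikely. Repressor-only or scrambled-hairpin cells with and without the drug would settle it.

Then I follow the cells. Dying ones detach and disappear with discarded medium, while rough harvesting damages healthy membranes. Either could distort a modest death signal, so I'd pool floating and gently detached cells, and treat day 10 as a snapshot of recent death.

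I'd go ahead, comparing each clone with its own uninduced culture in tetracycline-free serum, refreshing both every two to three days and seeding so that controls remain subconfluent through day 14. I'd confirm knock-down early and on days 7, 10 and 14, including secreted protein, and anchor MTT with a few cell counts. If IGF2 supports growth, I expect the MTT curves to separate progressively. More G1 and less S phase on day 7 would indicate slowed cell cycle entry, and more Annexin-positive, propidium-negative cells on day 10 would indicate added apoptosis. Both together would mean that IGF2 supports proliferation and survival, whereas lower MTT alone would need the counts to distinguish fewer cells from reduced metabolism. Agreement across clones, plus a second hairpin or rescue with added IGF2, would tie the effect to IGF2.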